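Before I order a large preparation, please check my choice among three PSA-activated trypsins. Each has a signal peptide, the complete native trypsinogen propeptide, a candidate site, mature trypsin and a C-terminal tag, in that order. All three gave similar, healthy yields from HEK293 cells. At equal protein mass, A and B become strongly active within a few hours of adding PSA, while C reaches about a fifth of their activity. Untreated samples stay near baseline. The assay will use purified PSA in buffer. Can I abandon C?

Yes, provided the difference repeats, you can read it as poorer performance of site C.

A weak result can mislead when the new site has replaced trypsinogen's acidic propeptide. Such constructs can express poorly and give little activity per milligram even when the site is good. Yours all carry the complete propeptide upstream of the site, so that cause is absent. The healthy yields and the success of A and B in the same scaffold agree with this. There is nothing to restore, and you can finish the selection normally.

1. Repeat the comparison with an independent small preparation of each protein, using one PSA stock. Note yield and activity per milligram as separate values. If C still trails, set it aside.
2. Incubate A and B with and without PSA, withdrawing samples until activity levels off. Use the early samples to see which activates faster, and the plateau to set the incubation time.
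3. At that time, measure initial rates across a range of trypsin substrate concentrations. Subtract the appropriate buffer or PSA-only blank, and fit Vmax and Km.
4. Divide each construct's Vmax with PSA by its Vmax without PSA. Favor the larger ratio, and use activation speed and yield to settle a close result.
5. Immunoblot the preferred protein before and after treatment to confirm that the propeptide is removed. Use N-terminal sequencing to establish that PSA exposes the exact start of mature trypsin.
6. Test any other protease that could realistically enter the assay. Enterokinase would activate these constructs, and serum inhibitors could block PSA, but neither should be present in your purified system.

Then order the large preparation of whichever of A and B comes out ahead.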